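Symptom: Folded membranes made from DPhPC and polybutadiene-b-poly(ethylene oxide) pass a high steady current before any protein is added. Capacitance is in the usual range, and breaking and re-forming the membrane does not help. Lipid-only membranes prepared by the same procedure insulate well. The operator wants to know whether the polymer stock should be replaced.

Likely cause: Look for silicone oil in the aperture pretreatment. These hybrids reportedly leak on hexadecane/silicone oil and seal on hexadecane alone. Pure DPhPC tolerates both, so a good lipid control does not clear the oil. Neither does re-forming, which builds each new membrane on the same oily rim.

Remedy: Move to a film and chamber without silicone residue. Apply one drop of 4% v/v hexadecane in pentane, let it dry for about two minutes, and form the membrane. After five to ten minutes, subtract the steady current at zero voltage from that at 100 mV. A difference under roughly 10 pA, with normal capacitance, is acceptable. Adopt this pretreatment for the controls as well.

Confirmation: Before discarding the stock, prepare several independent membranes of each composition on each oil. If only the hybrids on silicone oil leak, the pairing is at fault. If hybrids also leak on clean hexadecane, investigate the stock and blending.

Limits: The leak's size and mechanism are not established, and other polymers, ratios or buffers may behave differently.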